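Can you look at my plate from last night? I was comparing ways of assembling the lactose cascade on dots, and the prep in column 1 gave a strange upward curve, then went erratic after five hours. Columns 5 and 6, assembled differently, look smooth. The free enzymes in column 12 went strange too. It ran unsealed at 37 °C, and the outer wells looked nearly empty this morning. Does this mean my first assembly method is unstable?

No, what you describe points to evaporation. Columns 1 and 12 are both on the edge, and the free enzymes misbehaved without any assembly. Drying concentrates the reactants and distorts the optical path, which can give an upward curve followed by noise. This run can't tell you whether the first method is stable.

For the repeat:

- Use an optical seal, with the lid slightly warmer if possible to prevent fogging. If your cascade uses glucose oxidase, leave headspace for oxygen.
- Fill the perimeter with water and scatter triplicates of each preparation across the inner wells.
- Include dots-only and no-substrate blanks.

Last night's first 30 to 60 minutes may still give provisional rates. Only if the first preparation misbehaves in sealed inner wells would I check it for aggregation.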